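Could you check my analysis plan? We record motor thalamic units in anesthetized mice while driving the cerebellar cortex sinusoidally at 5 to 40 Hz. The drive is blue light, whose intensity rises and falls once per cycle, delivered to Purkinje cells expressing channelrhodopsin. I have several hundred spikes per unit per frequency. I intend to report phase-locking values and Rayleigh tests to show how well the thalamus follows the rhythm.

Your plan suits this experiment. The phase-locking value (PLV) misleads when spikes gather at two opposite phases and their vectors cancel. That often happens with alternating current across the folded cerebellum, probably because differently oriented Purkinje cells are excited on opposite half-cycles and their outputs converge.

You are stimulating with light, however. Channelrhodopsin depolarizes the illuminated cells during the same part of the cycle whichever way they point, so folding does not create two opposing populations. There is no reason to add a score based on doubled phases.

Assign each spike a phase θ from the light waveform, and plot the usual histograms. Calculate PLV = |mean(exp(iθ))| for each unit and frequency, and run your Rayleigh tests, allowing for the number of frequencies. With N independent spikes, the 1% chance level for one test is about 2.1/√N. For bursty units, verify this using false cycle lengths unrelated to the stimulus or its harmonics. Then report PLV and preferred phase against frequency.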